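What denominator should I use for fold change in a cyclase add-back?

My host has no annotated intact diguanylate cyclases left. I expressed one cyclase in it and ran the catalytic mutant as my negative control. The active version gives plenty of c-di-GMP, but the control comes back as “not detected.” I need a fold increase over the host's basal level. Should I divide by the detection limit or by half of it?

Neither gives you that number. The denominator has to come from the host carrying empty vector. Dead cyclases can lower c-di-GMP from roughly wild-type levels to undetectable, so using yours could inflate the increase. This is thinly documented and labs disagree, which is why you should test your host.

Repeat both constructs beside empty-vector host and empty-vector wild type, keeping induction, antibiotics and growth stage constant. Then calculate fold increase as active divided by empty-vector host. If only the mutant is undetectable, it reduced the pool by a factor of at least baseline divided by detection limit. If the empty-vector host is undetectable too, state the limit and report active divided by that limit as a minimum increase. Until then, say that the enzyme makes c-di-GMP and the basal level is unknown.

A measurable baseline needn't mean your deletions failed. Pseudogenes can supply working catalytic domains from beyond a premature stop. Test candidates by expression, then by deletion against their parent, and confirm with a riboswitch reporter under several conditions.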